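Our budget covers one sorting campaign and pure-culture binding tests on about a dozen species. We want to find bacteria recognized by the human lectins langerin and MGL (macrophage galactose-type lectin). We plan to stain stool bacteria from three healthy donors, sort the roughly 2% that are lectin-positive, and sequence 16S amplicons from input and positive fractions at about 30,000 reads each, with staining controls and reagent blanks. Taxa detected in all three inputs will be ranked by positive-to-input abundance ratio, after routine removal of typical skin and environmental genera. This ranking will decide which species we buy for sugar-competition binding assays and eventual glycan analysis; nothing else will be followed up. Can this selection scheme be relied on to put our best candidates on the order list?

A successful scheme would place strongly bound species at the top of the ranking. However, a convincing ranking would also appear if the best binders had been discarded beforehand, so each filter needs testing against a true binder.

With 2% of cells sorted, the maximum enrichment is about 50-fold. A fully stained species making up 0.002% of the input would contribute about 30 of the 30,000 positive reads, but only 0.6 expected input reads. Its chance of detection is about 45% in one input and 9% in all three, even if every donor carries it. An abundant, weakly enriched species would pass easily. Since pure-culture binding and glycan analysis do not depend on abundance in stool, this filter can remove exactly the candidates wanted, along with any binder absent from one donor.

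Removing skin and environmental genera addresses a real risk, because sorted fractions contain little DNA. Yet a genus name cannot distinguish a contaminant from a rare stool organism. Both lectins occur on skin immune cells, making genera such as Staphylococcus plausible targets. The planned reagent blanks and staining controls offer direct evidence on contamination and nonspecific staining.

The later competition assays can reject a false candidate, but cannot recover a species that was never ordered. The scheme therefore cannot be relied on as written.

Keep the sorting campaign and make two changes to the analysis. First, rank taxa that are well represented in positive fractions even when undetected in inputs, using a lower confidence bound on enrichment that accommodates zero counts, with recurrence across donors breaking ties. Second, exclude taxa on the evidence of the blanks and staining controls instead of a genus list. Order the dozen species from that ranking.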